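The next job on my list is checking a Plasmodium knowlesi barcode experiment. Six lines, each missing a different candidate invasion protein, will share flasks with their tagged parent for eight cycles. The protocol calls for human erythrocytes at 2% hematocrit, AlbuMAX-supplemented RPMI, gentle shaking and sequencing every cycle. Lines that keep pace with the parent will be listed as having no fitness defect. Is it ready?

We have plenty of genotypes here and just one habitat. Mutants don't necessarily respond alike when their habitat changes, so an internal reference won't cancel the effect. Both the size of each defect and the order of the mutants may be peculiar to the conditions we picked.

Our habitat includes AlbuMAX. In P. falciparum, a line without the ligand EBA-140 can almost keep up in that supplement, yet be rapidly outgrown in human serum. Other loci matter mainly in AlbuMAX. As the cause hasn't been identified, I can only suspect something comparable in P. knowlesi, but our list of harmless deletions could include a costly one.

I want the pool tested in two media in parallel, because the supplement may govern how much an invasion knockout suffers. I'll make up one base with either 0.5% AlbuMAX II or 10% compatible, non-immune human serum, and check parental growth in each. All seven lines will adapt individually to each medium for two cycles before pooling, with the same red cells and shaking throughout. For each mutant I'll compare the slopes of its log ratio to the parent, and list its cost under each supplement.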